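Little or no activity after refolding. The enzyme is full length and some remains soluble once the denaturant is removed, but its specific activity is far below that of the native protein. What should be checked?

The soluble protein is most likely misfolded or aggregated, so start with gel filtration and assay the fractions. If the correctly sized peak is fully active, purify it, and reduce aggregation by refolding at 0.01 to 0.05 mg/mL with 0.5 M arginine.

If that peak is inactive, compare it with native enzyme on a non-reducing gel. For mispaired disulfides, reduce fully and refold with 2 mM reduced and 0.5 mM oxidised glutathione near pH 8. Enzymes without disulfides may need DTT instead. Next, restore any required metal or cofactor, omitting EDTA, and check whether a partner subunit or propeptide is needed.

Spike native enzyme into the sample to detect inhibitory carryover, and desalt if necessary. If nothing helps, try soluble expression at lower temperature or in a eukaryotic host.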